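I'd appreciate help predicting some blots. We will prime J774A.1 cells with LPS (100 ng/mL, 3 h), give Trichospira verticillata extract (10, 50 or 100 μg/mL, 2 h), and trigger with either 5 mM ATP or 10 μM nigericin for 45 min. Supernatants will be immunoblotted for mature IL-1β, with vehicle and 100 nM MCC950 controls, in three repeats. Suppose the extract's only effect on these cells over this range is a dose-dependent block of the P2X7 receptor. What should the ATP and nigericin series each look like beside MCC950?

Let's start with what this comparison needs from the cells. It was worked out largely in primary macrophages, and it relies on functional P2X7, inducible pro-IL-1β and a complete NLRP3, ASC and caspase-1 pathway. A line lacking ASC, such as RAW 264.7, would let us down, but J774A.1 has all of these.

Now we draw two arrows into potassium efflux. ATP gets there by opening P2X7, whereas nigericin carries potassium across the membrane itself. MCC950 acts on NLRP3, below where the arrows meet.

Could nigericin-treated cells release ATP and recruit P2X7 anyway? Some ATP may escape, but to change our blot it would have to drive much of the response. P2X7 needs high ATP concentrations, and 10 μM nigericin already drains potassium effectively, so we expect little contribution.

So with ATP, we should see a strong 17 kDa mature IL-1β band in the vehicle lane, fading across 10, 50 and 100 μg/mL extract and approaching the MCC950 lane if the block becomes nearly complete. With nigericin, the band should stay at about vehicle intensity at every extract dose. MCC950 should markedly weaken the band with both triggers, though 100 nM may leave some residual signal.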